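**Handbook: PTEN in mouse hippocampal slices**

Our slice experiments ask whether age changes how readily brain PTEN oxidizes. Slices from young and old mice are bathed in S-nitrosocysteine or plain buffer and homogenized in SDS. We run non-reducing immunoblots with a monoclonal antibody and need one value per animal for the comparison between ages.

1. Normalize the reduced band to total-protein stain, giving R. Avoid oxidized/(oxidized + reduced), which reads low if the antibody overlooks PTEN oxidized by this treatment.
2. Record 100 × (1 − R_treated/R_buffer) for each mouse, because oxidation may appear only as fading.
3. Incubate portions of each homogenate with vehicle, 20 mM DTT, or 20 mM ascorbate verified against a known S-nitrosothiol. Restoration by DTT but not ascorbate points to a disulfide.
4. Compare summed vehicle bands with the DTT signal to reveal undetected protein, since this behavior is known from one antibody in rat muscle cells.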